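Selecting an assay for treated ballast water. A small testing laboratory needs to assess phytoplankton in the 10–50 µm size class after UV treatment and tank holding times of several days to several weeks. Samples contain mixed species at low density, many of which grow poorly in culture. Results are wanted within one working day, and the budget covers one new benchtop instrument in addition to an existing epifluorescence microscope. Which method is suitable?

Use FDA/CMFDA vital staining with direct counts on your epifluorescence microscope, and spend the budget on a sensitive PAM fluorometer as a cross-check. Staining needs no culturing, takes a few hours and gives cells per mL for comparison with the discharge limit of fewer than 10.

Gently concentrate about a litre to 10–20 mL on mesh with a 10 µm diagonal, keeping it wet. Stain with 5 µM FDA and 2.5 µM CMFDA for 10 minutes in darkness. Count green or moving cells of the right size in a Sedgewick Rafter chamber under blue excitation, within about 20 minutes, before background fluorescence builds. Count at least three chambers, and include untreated and heat-killed controls, since some species stain poorly and others stain when dead.

For the PAM, dark-adapt the size-fractionated sample for 15–20 minutes and subtract a filtrate blank. Try the instrument at around 10 cells per mL before buying. Treat it as a screen, because Fv/Fm can stay high after weeks in darkness even when cells sustain little electron transport. Where the signal allows, add a rapid light curve before calling cells photosynthetically active. Otherwise, report only that variable fluorescence was detected. Undetectable transport does not prove death, so base compliance on the counts.

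UV can stop reproduction while leaving cells stainable, so counts may understate treatment success, particularly after short holds. If your regulator accepts reproductive viability, send failing samples for a most probable number regrowth assay. That takes about two weeks and can miss species that grow poorly.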